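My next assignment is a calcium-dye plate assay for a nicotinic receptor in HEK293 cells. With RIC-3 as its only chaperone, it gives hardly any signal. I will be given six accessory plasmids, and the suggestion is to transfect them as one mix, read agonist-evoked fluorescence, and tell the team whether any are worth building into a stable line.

Dark wells would not justify rejecting all six. In oocytes, Brugia malayi ACR-16 gains a small current from NRA-2 added to RIC-3, but loses some or all of it when helpers are pooled. I don't know whether that carries over to my receptor or to transfected cells, so my plate must check.

Alongside receptor plus RIC-3 and a dependable related receptor, I'll run six single additions and the full mix, since some receptors need several helpers. Everything will share a cell batch and reading day. The mix goes forward only if it at least ties the best single plasmid.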